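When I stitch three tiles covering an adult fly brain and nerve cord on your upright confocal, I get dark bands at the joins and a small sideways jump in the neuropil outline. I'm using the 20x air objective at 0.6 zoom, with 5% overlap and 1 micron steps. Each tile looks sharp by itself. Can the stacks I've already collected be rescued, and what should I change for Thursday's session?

Yes, they can probably be rescued for anatomy. The bands are most likely vignetting at 0.6 zoom. The jump suggests too little overlap for registration, edge distortion, or a slight rotation between the scan and stage axes.

Apply a flat-field correction to the raw tiles, using an image of a uniform fluorescent slide taken with the same objective, zoom and channels. Then restitch with Fiji's Grid/Collection plugin, using computed overlap and linear blending. If that fails, align them manually in BigStitcher. Avoid measuring intensity or trusting fine processes across the joins.

For Thursday, I would do the following:

1. Raise the zoom to about 1.0 to exclude the dim, distorted edges.
2. Use 15 to 20% overlap. Expect about six tiles along the sample, and a second column if the brain no longer fits.
3. Set scan rotation to zero and test two tiles. If the same sideways jump persists, ask for the stage and scanner alignment to be calibrated.
4. Keep the 1 micron steps, with identical z range, laser power and gain across tiles.
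5. Collect flat-field images at both 0.6 and the new zoom, so you can correct both datasets.

Secure the slide and let it settle for ten minutes first, because a creeping sample also causes jumps.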